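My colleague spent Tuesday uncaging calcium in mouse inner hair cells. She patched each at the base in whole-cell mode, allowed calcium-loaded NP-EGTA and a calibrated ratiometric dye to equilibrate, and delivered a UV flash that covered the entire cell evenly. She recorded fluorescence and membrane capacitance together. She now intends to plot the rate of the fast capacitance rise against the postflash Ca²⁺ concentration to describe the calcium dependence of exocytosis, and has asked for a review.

Her approach is sound, and she should continue with it. Whole-cell loading causes trouble when Ca²⁺ is released at one spot and the result is its speed or direction of travel. In that setting, continual delivery of fresh chelator probably weakens signals nearing the pipette, and ester-loaded, unpatched cells are the better choice.

Here the flash covers the whole cell. Calcium rises everywhere at once, so there is no journey along the cell to be slowed, and the dye reports the concentration actually reached. She also needs electrical access to follow capacitance.

She should subtract the preflash capacitance from each trace and fit the fast rise with an exponential, allowing for an onset delay. The reciprocal of the time constant gives the rate, which she can plot against the calibrated Ca²⁺ level just after that flash. The ordinary checks for stable series resistance, low leak, and an unsaturated indicator still apply. Her report should give the internal solution and equilibration time, and Tuesday's recordings can be used as they are.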